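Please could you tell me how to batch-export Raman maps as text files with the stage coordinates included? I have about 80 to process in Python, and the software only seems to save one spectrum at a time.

I'd skip the export and read the original map files directly in Python, since they normally hold the coordinates alongside the spectra. The reader depends on your instrument. For Renishaw .wdf files, run pip install renishawWiRE, then use this to write one text file per map:

```python
from pathlib import Path
import numpy as np
from renishawWiRE import WDFReader

for f in Path("maps").glob("*.wdf"):
    r = WDFReader(str(f))
    spectra = r.spectra.reshape(-1, len(r.xdata))
    data = np.column_stack([r.xpos, r.ypos, spectra])
    header = "x\ty\t" + "\t".join(map(str, r.xdata))
    np.savetxt(f.with_suffix(".txt"), data,
               delimiter="\t", header=header, comments="")
    r.close()
```

Each row contains X, Y and the intensities, with Raman shifts in the header. WiRE also has a batch file converter if you prefer to avoid the script.

For Horiba LabSpec, select the window containing the whole map before saving as text, because selecting the cursor spectrum saves only that one. The output normally has coordinates in the first two columns. Alternatively, save as XML and read it with RosettaSciIO. For WITec, the free WITio toolbox reads project files in MATLAB, and you can save the arrays for scipy.io.loadmat. For Thermo OMNIC, Atlus can split a map into individual spectra, but check that the positions survive.

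With other software, look for a whole-map ASCII or SPC export, or ask the vendor for a batch macro. If you get spectra without positions, you can rebuild a regular grid from the starting point, step sizes and number of points, allowing for alternate rows being reversed in a snake scan.

Before running all 80, convert one map, ideally a non-square one, and compare a band intensity image with the software's version. That quickly reveals swapped or flipped axes. Check too whether the Raman shifts run from high to low, as some interpolation routines need them ascending.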